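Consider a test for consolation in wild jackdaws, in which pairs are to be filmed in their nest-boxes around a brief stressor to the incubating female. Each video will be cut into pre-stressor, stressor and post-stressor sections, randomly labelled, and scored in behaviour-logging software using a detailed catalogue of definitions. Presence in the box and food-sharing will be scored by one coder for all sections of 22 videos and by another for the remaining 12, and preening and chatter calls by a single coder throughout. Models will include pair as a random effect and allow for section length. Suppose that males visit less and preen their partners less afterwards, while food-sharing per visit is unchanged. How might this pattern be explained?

Consolation predicts extra affiliation towards the distressed female, so I first wonder whether scoring could have produced the opposite. The two coders split the work by whole video, which means a stricter coder lowers both the before and after counts for a pair. Preening has one coder throughout, and the labels are random. To create a decline, errors would have to fall selectively on the later sections, and I see little reason for that. Unequal section lengths are already allowed for.

Next I ask whether these are separate findings. As a rough illustration, if visits fall from three an hour to two, with food shared on half of them, feeds fall from 1.5 an hour to one although each visit is unchanged. Preening would also fall by a third through lost opportunity alone. I would need a fall in preening per minute together before saying that males are less affiliative while present.

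Finally, the post-stressor section always comes later. A few hours is a small part of an incubation lasting roughly eighteen days, so breeding stage is negligible. Daily activity could matter more if recordings consistently crossed a steep change such as dusk, but nothing given says they do. Matching recordings without a stressor would show how much decline occurs anyway.

I would read the pattern as a real reduction in male attendance, with no evidence of consolation in the behaviours measured. The male comes less often but provisions as usual when he does, so the female gets less contact and less food overall. The likeliest explanation is caution: he picks up on her altered behaviour, or on the disturbance itself, and spends more time away or on watch outside the box. She may also solicit less contact. Sensitivity to her state is plausible if he could not have witnessed the stressor, but the pattern alone does not show that he shares her distress.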